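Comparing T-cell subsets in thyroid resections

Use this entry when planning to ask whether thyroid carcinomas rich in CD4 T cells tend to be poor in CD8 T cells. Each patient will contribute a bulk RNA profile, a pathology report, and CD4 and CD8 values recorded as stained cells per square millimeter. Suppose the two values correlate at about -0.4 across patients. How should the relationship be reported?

These values come from staining a section, counting positive cells and dividing by the area examined. Each subset gets its own count.

Expression-based estimates are different. When least squares divides bulk RNA signal between similar CD4 and CD8 references, a few cancers, including thyroid carcinoma, give correlations of -0.3 or below that are best treated as fitting artifacts. No references are fitted to obtain stained counts, so the ordinary analysis applies.

1. Complete the routine slide review, because densities are comparable only when regions and positive cells are scored consistently.
2. Pair the two densities by patient, so that each tumor contributes one observation.
3. Plot CD8 against CD4, because a plot shows the shape of the relationship and any isolated points.
4. Calculate Pearson's r with a confidence interval to convey its strength and precision. Leave the RNA profiles alone, since removing genes cannot change a cell count.
5. Describe an association, because correlation does not establish that one subset drives out the other. At about -0.4, report that tumors with higher CD4 density tend to have lower CD8 density.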